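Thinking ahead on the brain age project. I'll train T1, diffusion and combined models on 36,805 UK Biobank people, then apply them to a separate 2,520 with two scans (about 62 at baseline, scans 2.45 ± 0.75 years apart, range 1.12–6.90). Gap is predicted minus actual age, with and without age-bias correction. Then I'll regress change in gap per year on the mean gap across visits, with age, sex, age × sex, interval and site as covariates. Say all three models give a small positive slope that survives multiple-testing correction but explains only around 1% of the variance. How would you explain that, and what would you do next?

Each gap starts as a mixture of lifelong anatomy, accumulated ageing and scan error. Averaging visits keeps the stable part, while subtracting discards it and leaves about 2.5 years of change plus two doses of error. If each scan carries roughly a year of error, annual change carries roughly 0.6 years per year, which could swamp real differences in ageing rate.

Dividing by the interval raises the question of whether scheduling creates the slope. You have annualised and adjusted for interval, age and site, though, and most intervals cluster around two to three years. A spurious slope would need a substantial remaining link between gap and scheduling, together with a systematic shift between visits. That seems unlikely, so short intervals should mainly add noise.

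In the regression, using the mean avoids the usual regression to the mean, provided errors are similar at both visits. The covariance of mean and difference is half the difference between the visit variances, so your slope essentially says that gaps spread out slightly. Assuming a between-visit correlation of roughly 0.9, your result needs about a 4% rise in standard deviation. Real divergence could readily supply that. Noisier follow-up scans would need nearly double the error variance, which is unlikely under a fixed protocol, although it is worth checking because all three models share participants and sessions.

I'd read the result as slight divergence in brain ageing, with the gap mostly reflecting differences already present and saying little about an individual's measured short-term change. The 1% may understate the link with true ageing rate, and it doesn't establish prediction, because the mean includes the second scan. Next, I'd estimate the reliability of change from short-interval rescans, compare motion and image quality across visits, and confirm that the slope holds at longer intervals. Then I'd test whether baseline gap predicts independently measured atrophy or cognitive decline.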